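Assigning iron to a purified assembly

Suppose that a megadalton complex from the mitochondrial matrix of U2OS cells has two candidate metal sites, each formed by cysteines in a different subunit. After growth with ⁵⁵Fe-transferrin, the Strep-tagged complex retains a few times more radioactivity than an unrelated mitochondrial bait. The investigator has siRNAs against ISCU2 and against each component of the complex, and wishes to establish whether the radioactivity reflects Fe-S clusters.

The informative knockdown is that of the two ligating subunits together. Although ISCU2 seems the natural target, its loss mimics iron starvation and floods mitochondria with label. Resin counts may then climb despite the disappearance of genuine clusters, probably because iron aggregates co-purify. Removing the ligands can eliminate the signal without altering cellular iron.

1. Place the tag on a subunit that contributes to neither site.
2. Transfect twice, three days apart. Begin labeling on day three, induce the bait on day four, and collect cells on day six.
3. Measure ⁵⁵Fe per milligram of lysate protein, and proceed only if the conditions agree.
4. Normalize resin counts to input protein. Specific binding should sink toward the unrelated bait's level after the double knockdown.
5. Blot for bait and partners to detect disassembly.
6. Complement with RNAi-resistant wild-type or cysteine-substituted subunits, and assay function and assembly. A mutant's failure counts only if it is expressed and the wild type rescues.

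Cluster type still requires structural or spectroscopic work. Because published experience is limited and mixed, anyone wishing to use ISCU2 should first test its effect on lysate iron and control resin.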